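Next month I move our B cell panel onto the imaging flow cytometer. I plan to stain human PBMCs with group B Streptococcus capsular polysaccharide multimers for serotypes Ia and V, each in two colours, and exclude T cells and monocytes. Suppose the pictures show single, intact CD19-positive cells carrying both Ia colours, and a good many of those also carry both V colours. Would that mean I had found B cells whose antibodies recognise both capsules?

I couldn't conclude that. A picture can rule out a doublet, but it won't tell me which receptor holds the probe. These capsules are sialylated, and some human blood B cells bind several serotypes partly through Siglecs, especially Siglec-9. Neither my lineage gate nor my second colour removes them.

What matters most is my definition. An Ia cell must have both Ia colours and neither V colour, and vice versa. Cells binding both serotypes get their own column.

After Fc block and surface antibodies, I'll add anti-Siglec-9 at 10 µg/mL, then multimers at 2.5 µg/mL for 30 minutes on ice. That should shrink the mixed population. Survivors might reflect other receptors, a contaminant or a shared epitope, so they won't earn the name cross-reactive either.

I'll also divide one sample into untreated, isotype control (10 µg/mL) and blocked portions. A drop confined to the blocked portion would support Siglec-9's involvement here. My Ia and V counts may not move, since they already omit mixed cells. I'll block, and report only exact pairs as serotype-specific.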